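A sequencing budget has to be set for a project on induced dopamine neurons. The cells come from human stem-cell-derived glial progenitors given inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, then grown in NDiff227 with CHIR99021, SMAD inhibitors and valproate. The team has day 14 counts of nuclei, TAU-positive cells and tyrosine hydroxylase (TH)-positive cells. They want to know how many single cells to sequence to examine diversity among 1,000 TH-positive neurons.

A sampled cell is useful only if it has become a neuron and also expresses TH. Let n be TAU-positive cells divided by nuclei, and let t be the TH-positive fraction of those neurons. Ignoring capture losses, the required sample is N = 1,000/(n × t).

Medium strongly affects t, even when neuronal yield barely changes. In glial progenitors, NDiff227 with this cocktail keeps t low while TAU staining looks satisfactory. Inserting the present counts would therefore commit the team to roughly ten times more sequencing than necessary.

It follows that t should be raised before N is fixed. Maintain 2 µg/mL doxycycline from the day after transduction. From day 3, feed B27/Neurobasal with trophic factors, omitting CHIR99021, the SMAD inhibitors and valproate. This choice is specific to the starting cell, as fibroblasts benefit from CHIR99021.

The gain is not widely replicated, so remeasure both fractions at day 14 in independent batches and budget from those values. Recounting n also allows for unconverted glia, which divide more in the simpler medium and can be checked with GFAP and Ki67.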